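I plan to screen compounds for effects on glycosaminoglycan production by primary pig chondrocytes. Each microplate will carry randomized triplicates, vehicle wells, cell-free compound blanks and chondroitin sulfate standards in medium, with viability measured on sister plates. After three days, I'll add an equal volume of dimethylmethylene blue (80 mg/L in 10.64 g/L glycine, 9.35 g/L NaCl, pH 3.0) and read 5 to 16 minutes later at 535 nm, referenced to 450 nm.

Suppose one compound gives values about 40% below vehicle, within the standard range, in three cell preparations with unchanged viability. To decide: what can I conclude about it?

Your reading window deserves a look first, because the dye and glycosaminoglycan form a complex that aggregates and eventually precipitates. Absorbance can therefore drift between 5 and 16 minutes. To create this result, though, drift would have to lower one compound's wells by 40% relative to vehicle on the same plate in three separate preparations. A plate normally reads within a minute or two, your positions are randomized, and the standards age alongside the samples. Timing could add scatter, but it is very unlikely to single out that compound.

The compound could also interfere with detection. Your cell-free blanks cover its colour and direct effects on the dye, although they would miss competition for glycosaminoglycan. The final dye concentration is roughly 100 µM, so an ordinary small molecule at around 10 µM is unlikely to displace 40% of it. This would become credible for a polycation or a much higher dose, in which case adding the compound to a chondroitin sulfate standard would settle it.

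Finally, adding dye to an undigested culture measures mainly soluble and accessible sulfated glycosaminoglycan. Less release or greater retention around the cells could contribute to a lower value, as could less synthesis. That affects the mechanism you can claim, while leaving the decrease itself intact. Unchanged viability makes cell loss an unlikely explanation, assuming your readout reflects the number of living cells.

You can conclude that the compound reproducibly lowers the measurable sulfated glycosaminoglycan output of these chondrocytes by about 40% over three days, at the tested dose and without detectable toxicity. It is a sound hit, and reduced production is the likeliest reading. A dose response with medium and papain-digested cell layer assayed separately, or a sulfate incorporation assay, would establish whether synthesis itself has fallen.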